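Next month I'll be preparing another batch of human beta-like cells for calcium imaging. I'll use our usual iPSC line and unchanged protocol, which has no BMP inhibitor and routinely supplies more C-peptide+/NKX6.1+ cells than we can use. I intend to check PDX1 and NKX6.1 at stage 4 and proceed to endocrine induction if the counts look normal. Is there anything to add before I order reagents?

A PDX1/NKX6.1 count does not by itself show that progenitors can make beta-like cells. In at least one protocol without BMP inhibition, they also express intestinal CDX2 and yield very few, which matters when you are adopting or modifying a protocol, or when output is poor.

Yours is unchanged and already gives you surplus C-peptide+/NKX6.1+ cells. That is the outcome any extra check would be judged against, and no CDX2 result would justify adding Noggin. Order your usual reagents, do the double stain, and proceed to induction as planned.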